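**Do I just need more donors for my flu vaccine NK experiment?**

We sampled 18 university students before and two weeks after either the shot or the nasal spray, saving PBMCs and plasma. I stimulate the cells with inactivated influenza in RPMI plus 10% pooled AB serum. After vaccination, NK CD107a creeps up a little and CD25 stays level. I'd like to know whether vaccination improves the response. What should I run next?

**Best answer:** Most people would add donors, but your AB serum's existing influenza antibodies support both markers at either visit, so the gap will stay small.

Instead, hold baseline cells constant, swap in each student's before and after plasma, and measure CD107a. Keep shot and spray apart, since only the shot is likely to raise it. Some labs see decreases, so check which way yours goes.

For changes in the cells themselves, make IFN-γ your endpoint. Run both visits in one serum lot with and without protein G depletion, and split the analysis by CMV serostatus.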